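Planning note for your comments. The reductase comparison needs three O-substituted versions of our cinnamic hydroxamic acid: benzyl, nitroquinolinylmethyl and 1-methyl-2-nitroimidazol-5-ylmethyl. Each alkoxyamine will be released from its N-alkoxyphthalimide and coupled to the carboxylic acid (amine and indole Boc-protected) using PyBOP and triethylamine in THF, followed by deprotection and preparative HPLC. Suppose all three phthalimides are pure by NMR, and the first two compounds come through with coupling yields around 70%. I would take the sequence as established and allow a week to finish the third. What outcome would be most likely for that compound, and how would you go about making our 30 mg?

What do the first two compounds establish? They show that the acid, PyBOP and deprotection work. Is the third alkoxyamine too hindered? I doubt it, since it also sits on a simple methylene. Does a pure phthalimide guarantee a good reagent? No. It shows purity only while the nucleophile is masked.

What changes on release? The molecule now carries a good nucleophile alongside an electrophilic ring system. A 2-nitroimidazole can suffer attack with loss of nitrite, and the methylene is another possible target. So the free alkoxyamine may react with leftover hydrazine or with other copies of itself. This would worsen during concentration and standing. The benzyl compound has no such ring, and the nitroquinoline is a poor guide to this one.

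What does that mean for the week? My best guess is decomposition during release or isolation, followed by little or no coupled product. I am only moderately sure of that outcome, and less sure of the mechanism. Changing the coupling reagent would not fix it.

Can I avoid the free alkoxyamine? Yes, by forming the oxygen to carbon bond last. Hydroxamate anions alkylate mainly on oxygen. Some double alkylation is possible, but it should be separable.

I would make the Boc-protected parent hydroxamic acid and treat it with about one equivalent each of base and 5-(chloromethyl)-1-methyl-2-nitroimidazole in DMF, starting cold. Then I would deprotect and purify by HPLC. Take a small portion through both steps before committing the batch. For 30 mg, I would start with about 0.5 mmol to allow for modest yields, and budget two to three weeks.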